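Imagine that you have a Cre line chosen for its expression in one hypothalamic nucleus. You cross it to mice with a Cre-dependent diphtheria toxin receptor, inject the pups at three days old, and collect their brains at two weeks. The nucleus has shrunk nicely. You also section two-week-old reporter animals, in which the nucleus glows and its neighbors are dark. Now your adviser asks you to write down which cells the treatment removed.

You can't answer yet, because the toxin met a three-day-old brain. Yes, recombination is permanent, but the glow can fade, and a trace of receptor can be fatal. Those dark neighbors may have been targets. So section reporter pups at three days, and put every labeled population on your list, however faint. Then stain treated brains for dying cells every day until two weeks. Why every day? Unintended death can surge five or six days after injection and then vanish, and you don't know your own line's schedule until you look.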